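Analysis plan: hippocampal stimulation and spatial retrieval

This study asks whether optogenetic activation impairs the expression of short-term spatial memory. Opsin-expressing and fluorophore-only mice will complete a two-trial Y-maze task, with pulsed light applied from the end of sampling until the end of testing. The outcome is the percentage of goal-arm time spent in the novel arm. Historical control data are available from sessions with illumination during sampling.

Historical means will not set the baseline, because delay-plus-test illumination can abolish control preference that survives illumination during sampling. We will provisionally assume 50–55%.

Since this risk rests on limited evidence, tethered, opsin-free mice will first be piloted under both schedules and without light. The study will proceed only if preference under the intended schedule clearly exceeds 50%, and that condition will determine sample size.

Final controls will be tested against chance before any group comparison. Chance performance in all groups will be reported as assay failure, establishing neither impaired nor preserved retrieval.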